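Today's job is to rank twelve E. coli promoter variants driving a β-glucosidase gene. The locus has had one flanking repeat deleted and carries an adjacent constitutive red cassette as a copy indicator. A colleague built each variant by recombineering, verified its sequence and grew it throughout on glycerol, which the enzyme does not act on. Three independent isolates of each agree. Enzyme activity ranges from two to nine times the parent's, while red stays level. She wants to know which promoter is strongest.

More activity with level red would make me hesitate if these cells had been selected for making more enzyme. Such selection can enrich rare duplications that take in the gene and omit its neighbor, even with a repeat gone, and I would then have to measure the gene's dosage itself.

These variants, though, were deliberately built and then grown where the enzyme brings no benefit. Nothing favored a cell with extra copies, so spontaneous duplications should remain a negligible minority. Putting a known change into the parent is also exactly how I would confirm a promoter effect, and the independent isolates agree. I can attribute the differences to the promoters.

I will do the ordinary calculation. I subtract the assay blank, divide activity by cell density, and express each isolate relative to the parent harvested at the same growth stage. Then I average the three isolates and rank the variants with their confidence intervals. She gets the top promoter, with a note if the runner-up is too close to separate.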